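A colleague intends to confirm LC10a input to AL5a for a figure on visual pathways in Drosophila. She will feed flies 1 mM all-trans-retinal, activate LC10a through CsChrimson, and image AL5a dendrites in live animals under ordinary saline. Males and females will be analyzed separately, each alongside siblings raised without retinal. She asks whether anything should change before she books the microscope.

The plan is sound. The main question for a design like this is whether inhibition could make a working excitatory input look silent. That happens with LC10a input to male aDNs, where seeing a dendritic response takes picrotoxin and CGP54626. Her target, however, is AL5a, which LC10a drives strongly in untreated brains. Blockers are unnecessary for showing that response, and picrotoxin could clutter her traces with spontaneous activity.

A suitable stimulus is 630 nm light in 10 ms pulses at 40 Hz, delivered as four 5 s trains separated by 20 s. She should outline the dendrites, express fluorescence changes relative to the baseline before each train, and average the trains within each animal. Her siblings without retinal will show whether the light itself contributes, which matters in a visual pathway. Analyzing the sexes separately is also sensible.

A rise that follows the trains and is missing from those siblings will support the statement that LC10a functionally drives AL5a. She should book the microscope and run the experiment as written.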